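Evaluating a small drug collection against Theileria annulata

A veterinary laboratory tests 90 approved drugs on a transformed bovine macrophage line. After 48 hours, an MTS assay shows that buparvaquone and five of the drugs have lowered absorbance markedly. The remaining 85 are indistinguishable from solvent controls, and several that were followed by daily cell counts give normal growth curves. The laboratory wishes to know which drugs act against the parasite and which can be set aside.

Count the parasites directly for all 90 drugs, including the 85 that left absorbance unchanged. MTS and growth curves describe the host, which can multiply normally for days despite a fall in parasite load comparable to that caused by buparvaquone. Conversely, a drug may kill the host without acting on the parasite. A strong buparvaquone response does not validate the assay for drugs that work differently. Until counts exist, report the 85 as showing no effect on host growth, with antiparasitic activity not determined.

1. Expose cells to each drug, starting at 10 µM for 48 hours. Include vehicle and 50 ng/mL buparvaquone.
2. Stain with DAPI and a parasite nuclear marker such as H3K18me1, preferably with a schizont surface marker.
3. Count host cells and parasite nuclei per host cell, examining at least 50 cells per condition in three experiments. Percentage infection is inadequate because a cell with a shrunken schizont still scores as infected.
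4. Compute parasite reduction as 1 − (treated nuclei per cell / vehicle nuclei per cell), and plot it against host count relative to vehicle.
5. Select hits on parasite reduction alone, using a cutoff such as three standard deviations from vehicle.
6. Classify hits with normal host numbers as host-sparing. When both counts fall, test toxicity on uninfected cells.
7. Confirm at lower doses and in another infected line. Use DAPI or the surface marker to distinguish parasite loss from loss of the nuclear marker.

Soft agar is a useful further test, since colony formation can fail while ordinary proliferation continues. A host-sparing drug may still act through a host process such as autophagy.

The evidence for host-sparing activity rests on one chemical series in culture, and its frequency is unknown. Reduced load over several days establishes neither cure nor efficacy in animals.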